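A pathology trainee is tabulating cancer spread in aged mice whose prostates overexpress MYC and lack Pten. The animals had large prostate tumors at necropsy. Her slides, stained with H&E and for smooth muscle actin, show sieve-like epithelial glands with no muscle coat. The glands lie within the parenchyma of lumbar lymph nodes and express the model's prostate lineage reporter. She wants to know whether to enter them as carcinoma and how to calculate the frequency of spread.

A sieve-like gland without muscle can come about in two ways in a MYC-driven prostate. Cells may fill an existing gland whose sheath disappears while some basal cells persist, or they may grow outside the gland altogether. Both routes yield the same actin result. Within the prostate, certainty therefore takes infiltration plus total loss of keratin 5 or p63 staining. Striking atypia cannot be required, since the earliest invasive buds look milder than intraepithelial neoplasia.

The first route, however, needs a preexisting prostate gland. The trainee's lesions sit inside lymph nodes, which contain none. An in situ lesion is thus excluded by location, and the reporter establishes where the cells came from. To reach the node, they must already have invaded.

It follows that the ordinary reading holds, and basal staining would not alter it. She should enter the deposits as metastatic carcinoma. The frequency of nodal spread is the number of mice with at least one positive node divided by the number whose nodes were examined, with comparable sampling for every animal.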